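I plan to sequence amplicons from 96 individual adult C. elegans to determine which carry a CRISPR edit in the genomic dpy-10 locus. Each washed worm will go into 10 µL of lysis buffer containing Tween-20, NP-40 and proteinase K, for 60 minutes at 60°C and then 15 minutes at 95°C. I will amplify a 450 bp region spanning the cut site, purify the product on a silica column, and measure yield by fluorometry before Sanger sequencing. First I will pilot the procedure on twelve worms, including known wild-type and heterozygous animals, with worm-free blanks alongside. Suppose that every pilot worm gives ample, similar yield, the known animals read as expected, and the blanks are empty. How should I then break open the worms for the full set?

The adult cuticle is the barrier, and many protocols deal with it by freezing worms before digestion. My procedure has no freeze, so it is tempting to add one for the full set. But that would only help if detergent and proteinase K were releasing too little template on their own, and the pilot tests exactly that. Twelve out of twelve giving ample product says that an hour at 60°C is enough for this purpose.

Could the yields be fooling me? Fluorometry measures double-stranded DNA without identifying it, and PCR can plateau at similar yields from quite different inputs. Similar yield therefore doesn't prove that every worm dissolved completely. Still, primer dimers or stray bacterial products would not give the expected dpy-10 sequences, and the empty blanks argue against template in the reagents. Proteinase K surviving the heat step would have damaged the polymerase, so that seems fine too. I need enough template to genotype, and complete lysis is beside the point.

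The more serious risk from poor lysis would be sampling so few genome copies that one allele drops out. An adult has about a thousand somatic nuclei plus its germ line, so even partial release should supply plenty. More directly, the known heterozygotes read as heterozygotes, which is the result that dropout would have spoiled.

I also wonder whether edited animals might open differently, since dpy-10 encodes a cuticle collagen and homozygous mutants may not be in the pilot. But proteinase K cuts proteins very broadly, and I see no reason why a defective collagen should make a worm resist it. Both wild-type and heterozygous cuticles have already yielded.

Twelve successes can't promise ninety-six, and I could still lose the odd worm during transfer. That would show up as a missing product, though, and would not be mistaken for wild type. Freezing wouldn't prevent it, and grinding would add handling and opportunities for carryover between samples.

I'm confident enough to leave the method alone. Each worm goes into 10 µL of the same buffer for 60 minutes at 60°C and then 15 minutes at 95°C, exactly as in the pilot.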